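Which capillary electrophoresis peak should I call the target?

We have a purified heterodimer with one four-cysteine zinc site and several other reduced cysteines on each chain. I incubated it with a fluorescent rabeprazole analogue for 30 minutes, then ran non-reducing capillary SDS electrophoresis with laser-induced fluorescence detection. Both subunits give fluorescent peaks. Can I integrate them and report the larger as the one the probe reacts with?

Best answer: Those areas tell you only where the dye ended up. This probe attaches through a disulfide, which free thiols can cleave or carry to another chain before injection. A capillary cannot recover that history, and neither can a final quench.

Repeat the reaction with N-ethylmaleimide (NEM) already in the tube. It caps free thiols, while zinc-bound cysteines mostly escape and still accept the probe.

Use pH 7.5 buffer without reductants or chelators. Combine 10 µL of 0.2 mg/mL protein with 10 µL of fresh 40 mM NEM for 10 minutes at room temperature. Leave the NEM in, add 10 µL of 3 µM fluorescent probe, and after 2.5 minutes transfer into non-reducing sample buffer. Inject promptly.

The direct target should keep its peak while transferred signal shrinks. Check that reducing a labelled aliquot removes the peak.

Support for this approach is limited and comes from gels, so try 0, 1, 10 and 50 mM NEM and keep the lowest selective dose. NEM can damage some zinc sites, so do not convert areas into occupancy.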